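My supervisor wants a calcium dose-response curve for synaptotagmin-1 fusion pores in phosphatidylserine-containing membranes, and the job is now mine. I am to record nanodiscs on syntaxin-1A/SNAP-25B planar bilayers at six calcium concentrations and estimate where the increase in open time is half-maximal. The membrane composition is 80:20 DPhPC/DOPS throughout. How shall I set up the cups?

Phosphatidylserine gives trouble when it is saturated DPPS, which by bench experience does not dissolve in decane. If a question about chain packing required that lipid, I would keep it and dry both test and control mixtures from water. My membrane contains only DPhPC and DOPS, and calcium is the only thing I am varying. DOPS is the intended lipid, it dissolves in decane, and this mixture works with conventional painting. I will paint from decane, deliver the t-SNAREs in the normal way and record the six concentrations.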